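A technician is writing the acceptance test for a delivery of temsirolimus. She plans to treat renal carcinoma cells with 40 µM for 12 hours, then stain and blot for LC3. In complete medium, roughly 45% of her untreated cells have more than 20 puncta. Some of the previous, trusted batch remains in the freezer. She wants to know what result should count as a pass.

**Should she simply demand that LC3 exceed vehicle?**
No. Her baseline suggests high flux, where active drug can speed clearance more than formation, leaving fewer puncta and weaker LC3-II.

**How should she choose the criterion?**
She should establish the direction with the trusted batch, since evidence for falls comes from one line at high dose. At least three independent runs then set her treated-to-vehicle limits.

**If the reference lowers LC3, what passes?**
Both LC3 readouts must fall within those limits, chloroquine must prevent the fall, and phospho-S6 must disappear without chloroquine.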